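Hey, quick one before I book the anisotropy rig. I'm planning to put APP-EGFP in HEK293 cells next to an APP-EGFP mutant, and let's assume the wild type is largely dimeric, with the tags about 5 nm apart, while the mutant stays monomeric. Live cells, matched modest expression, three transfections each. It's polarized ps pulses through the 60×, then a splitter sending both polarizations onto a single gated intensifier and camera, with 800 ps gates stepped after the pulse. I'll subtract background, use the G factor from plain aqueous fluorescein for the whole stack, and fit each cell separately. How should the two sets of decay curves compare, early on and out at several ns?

I'm thinking about what depolarizes the emission here: rotation and energy transfer between tags. EGFP rotates slowly, over roughly 15 ns or more in cells. With a Förster radius near 4.7 nm and a 2.5 ns lifetime, tags 5 nm apart should add a component of roughly 2 ns, depending on orientation. Your 800 ps gates can follow that.

Could I get the difference without dimers? Crowding could cause transfer, but it needs neighbours within roughly 10 nm, which is unlikely to dominate at matched, modest expression. Without dimers, I'd expect nearly overlapping, slow decays.

I also wonder about the single G factor, since the two image halves may be gated at slightly different times. That would mainly distort the rising edge, and would affect both constructs alike. Fluorescein tumbles in roughly 0.1–0.2 ns, so its later gates give a sound calibration.

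I expect both curves to start at similar anisotropy, below 0.4 because of the objective, with wild type perhaps slightly lower in the first gate. Wild type should then fall faster over the first 2–3 ns. By several ns it should sit clearly below the mutant and run roughly parallel to it, while the mutant declines slowly throughout. I'd book the rig.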